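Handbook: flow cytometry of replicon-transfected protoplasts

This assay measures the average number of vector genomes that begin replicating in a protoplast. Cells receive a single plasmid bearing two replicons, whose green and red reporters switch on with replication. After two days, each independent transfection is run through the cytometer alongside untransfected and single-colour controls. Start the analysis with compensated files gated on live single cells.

1. Export the green-only (G), red-only (R) and double-positive (B) quadrant counts for each transfection. The double-positive percentage cannot distinguish few founders from unequal colour shares.

2. Compute λg = ln(1 + B/R) and λr = ln(1 + B/G). For independent Poisson founders, the absence of one colour among cells showing the other reveals its mean.

3. Record λ = λg + λr and the green share λg/λ. Never fix that share at one half. Replicons delivered together can establish unequally, and ignoring this can lose about half the estimate.

4. Inspect the smaller single-colour quadrant, because it governs precision. If it is empty, acquire more events, as λ has no finite upper bound.

5. Bootstrap whole transfections, since events in one tube share a preparation. Also report λ/(1 − exp(−λ)), the average number of detectable founders per fluorescent protoplast.

6. For each new vector, run non-replicating co-delivery controls, separate plasmids and a tenfold DNA range. One tube always fits the model exactly, so validation requires several conditions.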